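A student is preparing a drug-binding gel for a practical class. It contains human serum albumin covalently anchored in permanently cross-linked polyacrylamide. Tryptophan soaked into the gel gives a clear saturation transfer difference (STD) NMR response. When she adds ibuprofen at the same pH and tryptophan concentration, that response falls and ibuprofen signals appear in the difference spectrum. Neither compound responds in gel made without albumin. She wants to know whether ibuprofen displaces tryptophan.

The usual approach reads falling STD as displacement, and its flaw is that it assumes a fixed number of sites. That fails when fibres assemble from small molecules exchanging with solution, because an additive can join them and change how much solid exists. Here the network is permanent and the sites belong to a fixed amount of anchored albumin, so the usual derivation holds.

Tryptophan receives saturation while bound and carries it into solution on release. At short saturation times, with unchanged exchange kinetics, its response is proportional to its bound fraction. For site concentration P, free tryptophan L and dissociation constant K, the bound concentration is PL/(K + L). A competitor at free concentration C, with dissociation constant Kc, changes this to PL/[K(1 + C/Kc) + L]. Since P cannot grow, adding competitor lowers tryptophan binding and hence its STD.

She should therefore titrate ibuprofen, calculate STD = (I₀ − Isat)/I₀ from reference and saturated intensities, and fit each build-up to STDmax[1 − exp(−kt)]. A steady decline in tryptophan's initial slope, STDmax × k, supports displacement.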